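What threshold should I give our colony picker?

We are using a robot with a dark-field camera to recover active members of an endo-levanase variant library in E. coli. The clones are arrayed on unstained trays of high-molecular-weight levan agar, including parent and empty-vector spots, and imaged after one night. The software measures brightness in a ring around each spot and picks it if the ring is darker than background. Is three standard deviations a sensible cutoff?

Make the rule two-sided before tuning the cutoff. In dark field, cleared agar looks dark and turbid agar looks bright. Partial cleavage can increase the turbidity of levan agar, so your present rule could reject excellent variants, and even the parent.

Have the software flag departures in either direction from the empty-vector spots. Use several narrow concentric rings, excluding the growth itself, because a clear interior and a turbid fringe could cancel in one average.

Then calibrate on a single tray. Cut plugs from bright zones, dark zones, unflagged spots, empty-vector spots and untouched agar. Melt them at 100°C and separate 0.5 µL of each by silica thin-layer chromatography with levan and small-sugar standards. Endo-cleavage gives an oligosaccharide ladder that the controls lack, while intact polymer sits at the origin. Choose cutoffs that retain the ladder-positive clones. Do this with your own materials, since the optical behaviour is documented for only one enzyme and levan pairing.

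Finally, rank the picks by initial reducing-sugar release, as brightness is not a dependable measure of activity.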